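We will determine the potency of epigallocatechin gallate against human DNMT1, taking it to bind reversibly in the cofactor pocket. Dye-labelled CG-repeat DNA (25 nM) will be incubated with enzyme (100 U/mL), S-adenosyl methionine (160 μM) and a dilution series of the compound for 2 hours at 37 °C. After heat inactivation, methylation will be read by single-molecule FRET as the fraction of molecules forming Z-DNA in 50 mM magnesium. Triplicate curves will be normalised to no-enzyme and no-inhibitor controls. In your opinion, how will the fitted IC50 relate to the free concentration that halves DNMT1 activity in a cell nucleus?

Let's start with what differs between our tube and a nucleus. If the compound binds reversibly in the cofactor pocket, it competes with SAM, so IC50 = Ki × (1 + [SAM]/Km). We have 160 μM SAM, whereas cells hold roughly tens of micromolar, and DNMT1's Km is roughly a few micromolar. Taking 5 μM for Km and 30 μM for nuclear SAM, we get 33 times Ki in the tube and 7 times Ki in the nucleus. Normalising won't cancel that, because our controls only set the top and bottom of the curve.

We also assume that the Z-DNA fraction tracks enzyme rate. If uninhibited DNA becomes methylated enough to flip well before two hours, partial inhibition will be hidden, probably pushing the IC50 higher still. A time course would reveal that.

Finally, EGCG can oxidise over two hours in warm, near-neutral buffer. That lowers its concentration but also creates reactive products, so the direction is less certain.

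We should expect the fitted IC50 to overestimate the free nuclear concentration needed, by roughly three- to tenfold from SAM competition alone. We should measure initial rates at several SAM concentrations with fresh compound, extract Ki, and recalculate for nuclear SAM.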